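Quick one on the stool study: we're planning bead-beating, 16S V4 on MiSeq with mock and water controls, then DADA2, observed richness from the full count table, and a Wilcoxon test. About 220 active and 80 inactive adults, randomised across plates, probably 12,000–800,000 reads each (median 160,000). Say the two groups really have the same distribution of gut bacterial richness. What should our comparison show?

Let's start with what we actually count. Observed richness depends on both the community and how deeply we sequence it. Our depths span nearly seventyfold, and DADA2 will generally recover more rare variants from 800,000 reads than from 12,000. Without rarefaction, some of the spread between people will therefore be technical.

Could that create a group difference? We would need depth to be systematically higher in one group. Randomising across plates breaks the link between activity and plate or run effects, and much of the remaining variation in depth comes from library preparation and pooling. Activity could conceivably affect stool consistency or inhibitors, but stool usually supplies ample template, and nothing here suggests a consistent difference in read yield. If both groups draw from the same depth distribution, their measured richness is distorted in the same way. Chance imbalances are already allowed for by the Wilcoxon test. The added noise could help hide a real difference, but we have assumed there is none.

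We might also wonder about 220 versus 80. The larger group will contain more taxa in total and probably more extreme individuals, but we are ranking richness per person. Unequal group sizes do not shift those ranks when the underlying distributions match.

So we should see broadly overlapping distributions, similar medians and, most likely, a nonsignificant test, with about a 5% chance of a false positive at the 0.05 threshold. Richness will probably correlate with read count within both groups, without invalidating that result. We can plot depth by group and repeat the comparison at a common depth to confirm this and obtain more comparable richness values, but the planned test should behave properly.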